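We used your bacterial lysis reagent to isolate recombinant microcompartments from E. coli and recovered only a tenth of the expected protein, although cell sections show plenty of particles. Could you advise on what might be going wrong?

Most likely the particles are being discarded with the debris, through incomplete lysis or clumping. To check, run equal proportions of the debris, final supernatant and product on a gel.

If shell proteins are in the debris, examine it under a microscope. Intact cells call for a freeze-thaw and 5 to 10 mL of reagent per gram, with lysozyme, DNase and magnesium, for 30 minutes at room temperature. If the cells have lysed, re-extract with 0.2 to 0.5 M KCl and clear at only 4,000 g.

If they're in the supernatant, try 100,000 g for an hour, since recombinant particles can be small. Failure to pellet then suggests shell disassembly, so halve the reagent concentration or use detergent-free lysozyme lysis. Avoid adding sonication, which can break fragile shells.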